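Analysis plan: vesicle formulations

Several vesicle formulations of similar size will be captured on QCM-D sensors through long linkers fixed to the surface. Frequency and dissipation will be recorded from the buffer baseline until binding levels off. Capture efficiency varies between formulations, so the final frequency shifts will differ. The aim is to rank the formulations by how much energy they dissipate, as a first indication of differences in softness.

The primary outcome will be the prefactor a in ΔD = a|Δf|^0.85. For particles held above a sensor, |Δf| is proportional to coverage, but hydrodynamic interactions make ΔD grow roughly as coverage^0.85. The ratio ΔD/|Δf| therefore falls about 10% per doubling of binding and has no measurable zero-coverage limit. Endpoint ratios and extrapolated intercepts would both partly rank capture efficiency.

1. Hold overtone, frequency normalization, buffer and linker constant, and zero both signals immediately before capture.
2. Retain binding data clearly above noise and drift, binned so that the plateau does not dominate.
3. Fit log ΔD against log |Δf|, expecting slopes near 0.85.
4. Calculate ln a as the mean of ln ΔD − 0.85 ln |Δf|, substituting another exponent only if all samples support it.
5. Confirm that ΔD/|Δf|^0.85 is flat and that a holds over a shared window. If slopes differ, compare ΔD at equal |Δf| instead.

We will report a with its exponent, units and range, and consider softness only where particle sizes match.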